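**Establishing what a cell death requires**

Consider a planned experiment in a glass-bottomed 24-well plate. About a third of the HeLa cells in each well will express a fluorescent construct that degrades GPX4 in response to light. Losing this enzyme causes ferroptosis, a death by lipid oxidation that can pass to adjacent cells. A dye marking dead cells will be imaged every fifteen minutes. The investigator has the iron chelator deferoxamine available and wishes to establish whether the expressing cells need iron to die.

Include 100 µM 2,2′-bipyridyl, a membrane-permeable chelator, alongside deferoxamine. In this HeLa system, bipyridyl prevents death in both the triggered cells and those around them. Deferoxamine at 100 µM inhibits the spread but fails to save triggered cells, even after 4 or 8 hours of pretreatment. Used alone, it makes their death appear independent of iron. Agreement between laboratories is incomplete, so establish the response of your own cultures as follows.

1. Dissolve bipyridyl in dimethyl sulfoxide (DMSO) at 15.6 mg/mL, which is 100 mM, and dilute it 1:1000 into medium.
2. Assign wells to vehicle, 100 µM deferoxamine or 100 µM bipyridyl, bringing all to 0.1% DMSO. Give each treatment both illuminated and shielded wells.
3. As a starting point, add the chelators 30–60 minutes before the light. Keep them present until imaging ends.
4. Record the positions of expressing cells and nonexpressing neighbors before illumination, which also destroys the fluorescent tag.
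5. Plot the percentage dead over time for each population, and compare treatments by area under the curve. Never merge the populations, since protection of neighbors then looks like incomplete protection of every cell.

Read the shielded wells first. A chelator that kills there needs a reduced dose or a briefer exposure.

Next, examine the triggered cells. When neither chelator protects them, look for another kind of death or for light injury, using the lipid antioxidant ferrostatin-1 and an illuminated control construct with no degradation tag. When deferoxamine protects them, continue using it.

When bipyridyl alone succeeds, confirm that GPX4 is still degraded during treatment. Bipyridyl is not specific to iron, so corroborate ferroptosis with 3–5 µM ferrostatin-1. Try giving this before illumination, because in this system later addition saves only neighbors. With those controls satisfied, base the test of iron dependence on bipyridyl.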